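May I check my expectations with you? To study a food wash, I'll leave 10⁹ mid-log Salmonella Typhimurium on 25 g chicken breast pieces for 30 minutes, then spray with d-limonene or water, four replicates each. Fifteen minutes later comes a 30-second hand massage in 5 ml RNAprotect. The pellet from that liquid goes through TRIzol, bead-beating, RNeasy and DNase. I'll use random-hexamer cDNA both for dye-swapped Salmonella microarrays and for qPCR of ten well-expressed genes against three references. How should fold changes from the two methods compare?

My first expectation is that they should agree, since both methods measure the same RNA, and well-expressed genes are where arrays perform best.

What gives me pause is the chicken. Random hexamers will copy any RNA in that pellet, and array probes are less selective than a qPCR primer pair, so meat RNA could add signal to the array alone. To matter, though, it would have to be plentiful and also bind those particular probes.

How much would there be? Your 10⁹ mid-log cells contain roughly tens of micrograms of RNA, so even partial recovery gives micrograms. A 30-second massage only rinses the meat, leaving nearly all its RNA in the tissue. Some debris will pellet, but its RNA will be mostly ribosomal, with little resemblance to Salmonella coding sequences, and should hybridise poorly under stringent conditions. Both treatments also get the same meat and handling. A little shared background could flatten the ratios for faint spots, but it would barely move ten bright ones.

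That leaves the ordinary differences between the methods. Your dye swap handles dye bias, and three references steady the qPCR normalisation. Arrays have a narrower dynamic range, and changes close to zero on a log scale may differ in sign through noise.

So the first expectation holds. Clear changes should match in direction and roughly in rank, with qPCR often giving somewhat larger fold changes, especially for the strongest responders.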